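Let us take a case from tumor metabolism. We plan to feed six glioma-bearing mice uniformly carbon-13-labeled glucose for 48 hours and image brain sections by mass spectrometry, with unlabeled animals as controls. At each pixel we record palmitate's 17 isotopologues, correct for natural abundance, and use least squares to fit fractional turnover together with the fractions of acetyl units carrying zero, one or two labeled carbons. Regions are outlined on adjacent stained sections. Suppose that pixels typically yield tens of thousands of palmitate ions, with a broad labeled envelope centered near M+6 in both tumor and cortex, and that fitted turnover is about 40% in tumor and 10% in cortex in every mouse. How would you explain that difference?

The fit separates pre-existing palmitate, near M+0 after correction, from newly made palmitate in the labeled envelope. The envelope's position and shape report precursor labeling, while its share of the signal reports turnover. A center near M+6 implies that roughly 38% of precursor carbon is labeled in both regions, so poorer delivery of labeled glucose to cortex does not explain the difference.

Fitting the precursor fractions could add uncertainty if new molecules often looked unlabeled. Here, with roughly 60% of acetyl units unlabeled, only about 2% of new eight-unit chains would escape labeling. There are just three independent parameters for 17 intensities, and even cortex supplies thousands of labeled ions per pixel. Counting error in turnover should be well under one percentage point, against a 30-point gap.

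Slides, plastics, embedding medium and solvents can all contribute unlabeled palmitate, inflating M+0 and lowering apparent turnover. However, turning 40% into 10% would require three quarters of the cortical signal to be contamination, with almost none in tumor on the same section. That is unlikely with strong tissue signals, and off-tissue pixels would show such a background. Stains touch only the adjacent sections, and tissue-dependent ion suppression affects all isotopologues alike, so it cancels from the fractions.

The tracer itself also feeds the liver, which can export labeled palmitate to a tumor with leaky vessels. Some contribution is possible, although the matching envelopes are consistent with local synthesis from similarly labeled precursors. Plasma palmitate labeling would help apportion it.

The difference is best read as real: about four times as large a fraction of the sampled tumor palmitate was made during the 48 hours. The likeliest explanation is more active de novo lipogenesis supporting membrane growth, compared with slow renewal of an established cortical pool. This is a fractional comparison, and absolute synthesis rates would also require pool sizes and loss rates.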